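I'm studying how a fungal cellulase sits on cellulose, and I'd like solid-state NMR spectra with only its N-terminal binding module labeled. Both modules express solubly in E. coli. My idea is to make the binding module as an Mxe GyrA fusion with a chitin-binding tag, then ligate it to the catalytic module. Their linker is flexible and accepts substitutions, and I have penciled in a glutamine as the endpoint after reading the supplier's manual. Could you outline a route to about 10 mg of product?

A junction that cleaves readily on the column can also hydrolyze in the cell, and fragment released that way cannot be ligated. The manual's favorites, Gln, Lys and Arg, can therefore waste close to half your label at 25–37 °C. What you finally collect is expression multiplied by three fractions: survival, thiolysis and ligation.

1. Make Gly the module's last residue, by mutation if necessary. This is the most important change. Despite its poor rating, Gly usually gives good recovery, with early losses below a tenth. There are also hints that Gln thioesters ligate badly. Build a second junction as insurance.

2. Test without isotope, because the case for Gly is limited and other groups' findings vary. Induce for roughly six hours at 25 °C and quantify a thiol-free gel. Loss equals I/(I + F), where I and F are the free intein and fusion intensities, each divided by its molecular mass.

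3. If much is lost, shift the boundary or drop to 18 °C. Cold cultures make less protein, so judge them by intact fusion per liter.

4. Capture on chitin in thiol-free buffer. Add 200 mM MESNA in strong HEPES buffer at pH 7.4, and allow a minimum of 12 hours at room temperature. Look for the thioester's extra 124 Da, and see how much fusion remains on the resin.

5. Inspect the catalytic partner as well. An Ssp DnaB fusion may lose anything from nothing to everything before lysis, so consider uncovering its cysteine with a protease.

6. Try a small ligation, approaching 1 mM if the modules stay dissolved, before ordering isotope. Save unreacted material to ligate again. Should joining stay inefficient, your soluble modules may suit split-intein trans-splicing in vitro, which works at lower concentrations but changes more of the linker.

7. Compare cellulose binding and hydrolysis with the wild-type enzyme, since the junction will probably differ from the native one.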